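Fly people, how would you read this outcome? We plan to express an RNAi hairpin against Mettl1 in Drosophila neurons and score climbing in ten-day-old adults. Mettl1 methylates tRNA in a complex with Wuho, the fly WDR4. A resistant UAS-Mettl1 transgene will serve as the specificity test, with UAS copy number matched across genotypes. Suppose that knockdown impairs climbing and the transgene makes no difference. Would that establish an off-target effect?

Your test assumes that making more of one chain makes more of a two-chain machine. That holds only if the second chain is available. Otherwise the extra protein may remain inactive or drop out of solution, and a perfectly correct transgene achieves little.

In your flies, GAL4 will drive Mettl1 while Wuho is left to its own promoter. I can't tell you whether neurons have enough to spare, so treat this as a possibility. If they don't, the experiment will understate rescue, and you could abandon a real role for tRNA methylation in movement.

So that outcome would leave specificity unresolved. A lone subunit can fail to rescue its own knockdown even with the partner's gene untouched, and you need a genotype that expresses both. Using the same driver, cross the hairpin to resistant Mettl1, to Wuho and to the two together, balancing UAS numbers with a neutral transgene. Include hairpin-only and non-targeting controls, plus Wuho and the pair without the hairpin. If only the pair restores climbing, you have good evidence for a specific, partner-dependent defect. Knocking down Wuho should then impair climbing in a similar way.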